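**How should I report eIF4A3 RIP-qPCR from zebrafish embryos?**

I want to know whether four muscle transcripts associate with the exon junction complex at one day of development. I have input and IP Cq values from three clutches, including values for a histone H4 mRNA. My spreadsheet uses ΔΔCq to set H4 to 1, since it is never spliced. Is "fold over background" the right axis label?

**Accepted answer**

That axis currently shows preference for spliced RNA. H4 may itself be bound, because human eIF4A3 and Casc3 crosslink to both histone and other single-exon messages. Whatever enrichment H4 has gets divided out of your targets, which can hide the weaker ones.

To measure background, repeat with each lysate split into input, anti-eIF4A3 IP, and an IP with an equal amount of matched IgG. Run all primer pairs on each, adding another intronless message and no-RT wells.

Recovery (%) is 100 × (input volume / lysate volume per IP) × 2^(Cq_input − Cq_IP). **Fold over background is eIF4A3 recovery divided by IgG recovery for the same amplicon.** Show both recoveries and do statistics on log ratios across clutches. If IgG is unquantifiable, use the quantification limit and write "at least."

H4 might prove fine in fish, as reports are mixed and some intronless RNAs look negative on endpoint gels. To find out, deplete eIF4A3 and confirm the loss. Bound targets should drop relative to their own inputs, while a true negative stays near IgG throughout.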